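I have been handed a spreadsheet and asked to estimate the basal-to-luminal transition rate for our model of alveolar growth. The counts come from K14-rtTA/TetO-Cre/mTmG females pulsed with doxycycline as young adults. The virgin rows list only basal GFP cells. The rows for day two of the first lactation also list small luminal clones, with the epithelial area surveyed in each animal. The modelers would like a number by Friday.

Fitting these counts directly would treat every clone as a transition. But this driver can label luminal cells during pregnancy without doxycycline, however clean the virgins look, so my rate could be entirely leak. That behavior is poorly quantified, and I need our own baseline. I'll request never-induced, triple-transgenic mothers at day two of their first lactation, calculate clones per epithelial area for each animal, and subtract their mean from the pulsed mean. Only an excess is even a candidate for transitions. Meanwhile, I'll report probable leak and leave the rate unestimated.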